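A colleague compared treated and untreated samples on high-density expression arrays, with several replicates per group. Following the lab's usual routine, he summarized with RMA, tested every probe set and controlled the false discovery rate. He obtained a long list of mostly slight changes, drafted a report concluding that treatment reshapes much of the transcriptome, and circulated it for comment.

The conclusion is premature, because residual intensity-dependent skew could explain most of these calls, and FDR control cannot remove bias. He should check whether log2 group differences drift from zero when plotted against average intensity.

If they do, he should select 5,000 globally rank-invariant, non-control probe sets through four equal removals of the highest rank variances, re-ranking every array each round. With each row's 25%-trimmed mean as r, he should fit per-array lowess curves (span 0.25) of x − r on (x + r)/2 to that set only, subtract them throughout, and compare the retested list with his original.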